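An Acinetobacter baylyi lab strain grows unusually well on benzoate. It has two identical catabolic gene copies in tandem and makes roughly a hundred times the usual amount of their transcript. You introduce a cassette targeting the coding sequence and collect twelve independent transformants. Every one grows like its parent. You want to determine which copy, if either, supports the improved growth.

Identical copies can yield knockouts at very different frequencies.

1. Does unchanged growth demonstrate redundancy? No. Every transformant might retain the responsible copy, and transcript far above twofold hints that the copies differ.

2. What should you check first? Locate each cassette by PCR anchored outside the duplication for copy one and across the junction for copy two, confirming that both copies persist.

3. What if copy two is never hit? Compare promoterless, native-promoter and junction-plus-promoter reporters, checking growth. A stronger junction signal implicates copy two, but only disrupting it can prove necessity.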